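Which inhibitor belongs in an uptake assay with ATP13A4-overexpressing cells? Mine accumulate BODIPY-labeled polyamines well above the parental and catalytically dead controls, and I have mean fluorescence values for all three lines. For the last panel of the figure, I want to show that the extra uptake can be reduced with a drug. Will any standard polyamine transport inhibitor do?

Pretreat for 30 minutes with 10 µM MGBG, the competing substrate methylglyoxal bis(guanylhydrazone). Then add your probe at 1 µM for two hours, wash, and compare live-cell fluorescence against vehicle in every line.

Inhibitors are not interchangeable here. The usual pick, benzyl viologen, can work on a cell line's own uptake and still leave ATP13A4 overexpressers of another background fully bright, wrongly suggesting that the transporter contributes nothing. Evidence across lines is limited, so try both in yours. Keep the dead mutant in the panel, because MGBG is not specific to ATP13A4.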